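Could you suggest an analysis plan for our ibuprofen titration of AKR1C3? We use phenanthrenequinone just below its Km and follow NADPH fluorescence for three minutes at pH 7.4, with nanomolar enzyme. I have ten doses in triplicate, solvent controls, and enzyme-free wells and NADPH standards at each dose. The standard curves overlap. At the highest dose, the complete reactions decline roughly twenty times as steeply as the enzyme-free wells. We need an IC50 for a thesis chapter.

You can use the fluorescence data you already have. The case to worry about is a sluggish reaction combined with an inhibitor that dims NADPH. There, blanks can lose signal faster than inhibited reactions, producing negative rates that no recalibration repairs. One then has to stop the reactions and quantify product by chromatography and mass spectrometry.

Your most inhibited wells are about twentyfold steeper than their blanks, so subtraction is only a small correction. The overlapping standards also show that ibuprofen is leaving the signal alone. Proceed with the ordinary analysis.

1. Plot every trace and select its early linear portion, leaving out any mixing disturbance. Aim to stay within roughly the first tenth of substrate consumption.
2. Fit a straight line to that portion, and fit the corresponding blank over the same window.
3. Subtract the blank's rate of signal loss from the reaction's rate of signal loss. Divide by the slope of the NADPH standard curve to obtain v in concentration per unit time.
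4. Treat the solvent controls identically and average them to obtain v₀. Confirm that their solvent content matches the inhibitor wells.
5. Calculate percent activity as 100 × v/v₀ for each replicate.
6. Fit activity = 100/[1 + ([I]/IC50)^h] by nonlinear regression, where [I] is the ibuprofen concentration and h is the slope factor.
7. Inspect the residuals, and make sure your doses extend well to either side of half inhibition. Check also that the IC50 lies comfortably above the enzyme concentration.

In the chapter, report the IC50 with its confidence interval, together with the substrate, NADPH and enzyme concentrations, since the value depends on assay conditions. Repeat the titration on separate days to assess reproducibility. Showing the highest-dose trace beside its blank will let your examiners see why the readout is adequate.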